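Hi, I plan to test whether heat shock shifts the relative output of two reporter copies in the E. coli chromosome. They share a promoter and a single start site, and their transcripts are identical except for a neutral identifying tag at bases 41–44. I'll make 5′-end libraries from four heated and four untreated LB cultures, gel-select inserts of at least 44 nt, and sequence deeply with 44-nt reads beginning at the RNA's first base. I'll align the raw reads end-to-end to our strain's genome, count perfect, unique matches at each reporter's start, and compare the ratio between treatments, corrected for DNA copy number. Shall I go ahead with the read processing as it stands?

Let's follow one read through. It begins at the shared start site, spends 40 bases in sequence common to both reporters, and covers the tag in its last four cycles. We have no length to spare, so anything that removes or shifts those bases could cost us the assignment.

Could we lose them? Quality trimming or soft clipping might take them off, but we are aligning raw reads end-to-end. Untrimmed adapter could spoil a perfect match, but with inserts of at least 44 nt, the read finishes before the adapter begins. Any shorter fragments that slip through the gel will generally just fail to match. An upstream start would push the tag out of reach, but we have a single start site and read from the RNA's first base.

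Next we ask whether a read could be credited to the wrong copy. An error-free read matches its own reporter perfectly and mismatches the other at the tag, so the shared 40 bases leave no ambiguity among perfect matches. A sequencing error will usually discard the read, since switching its identity requires exactly the right substitution at every position where the tags differ. Quality does decline along a read, but 44 cycles is short, and with deep sequencing we can afford the losses.

The two tags might still be recovered or read with slightly different efficiencies. That would multiply the reporter ratio by much the same factor in heated and untreated libraries, so it cancels when we compare treatments. Gene dosage would not necessarily cancel, because heat can alter replication and hence the relative abundance of two loci, but we already correct for DNA copy number. Four cultures per treatment then give us the biological variation against which to judge a shift.

We are left with little risk that the processing creates or hides a change in the ratio, so go ahead as it stands.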